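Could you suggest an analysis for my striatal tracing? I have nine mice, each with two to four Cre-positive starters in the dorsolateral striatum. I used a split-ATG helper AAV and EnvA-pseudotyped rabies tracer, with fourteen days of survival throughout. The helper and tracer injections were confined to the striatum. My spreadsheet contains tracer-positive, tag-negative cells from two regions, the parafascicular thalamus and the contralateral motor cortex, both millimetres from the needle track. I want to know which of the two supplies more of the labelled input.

Compare the two counts directly within each mouse, treating the animal as your unit of replication. Your counts can go into that comparison as they are.

Sparse tracing does need a background correction when cells near the injection enter the calculation. There, the helper can leak TVA without Cre and admit tracer into tag-negative cells that resemble inputs. One would then measure those cells in survival-matched no-Cre animals and subtract them from the local count. However, such cells apparently make too little glycoprotein to support distant spread. Both of your regions are far from the injection, so neither count contains that local background.

I would proceed as follows.

1. Confirm that each brain's starters lie in the intended part of the striatum. Their position can change which regions project to them.
2. Apply consistent atlas boundaries and cell criteria. If you sampled different fractions of the sections in the two regions, scale for that before comparing them.
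3. For each mouse, call the thalamic count T and the cortical count M, and calculate the thalamic share, T/(T + M). Both counts come from the same starters, so you do not need to divide by starter number. If both are zero, report that the share is undefined.
4. Plot all nine animals with their raw counts alongside, so that readers can see which shares rest on few cells.
5. Average the shares and bootstrap whole mice for an approximate interval. An interval entirely above one half favours the thalamus, and one entirely below favours the contralateral cortex. An interval spanning one half leaves the question open.
6. Word your conclusion in terms of labelled neurons. The tracer reaches a small, possibly biased fraction of inputs, and cell counts do not measure synaptic strength.

You do not need an additional cohort for local subtraction to answer this question.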